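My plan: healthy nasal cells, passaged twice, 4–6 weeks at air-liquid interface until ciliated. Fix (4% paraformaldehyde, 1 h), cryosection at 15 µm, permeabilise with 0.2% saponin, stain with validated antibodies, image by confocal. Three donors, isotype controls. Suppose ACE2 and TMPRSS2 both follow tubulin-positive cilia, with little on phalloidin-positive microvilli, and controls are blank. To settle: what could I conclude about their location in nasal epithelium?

The main question is whether a cultured epithelium sorts these proteins as the nose does. Passaging and medium can change expression levels and the proportion of ciliated cells, so I wouldn't transfer either number to tissue. Reversing your result would take much more, though: the cells would have to redirect two different membrane proteins from microvilli into cilia, in all three donors. Twice-passaged primary cells grown for 4–6 weeks at an air-liquid interface polarise and build motile cilia with the usual gate controlling membrane entry. Such wholesale misrouting is unlikely.

Saponin staining is best established on thin cell monolayers, and relies on cholesterol in the membrane and free access for antibodies. Your material has mucus and a dense apical brush, which might let small phalloidin reach microvilli while keeping antibodies out. However, sectioning opens that layer from the side, and microvillar membranes contain ample cholesterol. Access would have to fail severely and selectively to hide a dominant microvillar pool, which I wouldn't expect. Keep saponin in the antibody buffers, since its effect is reversible.

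The imaging also relies on the two structures being separable. Cilia are roughly 5–7 µm long and microvilli roughly 1–2 µm, so signal along the ciliary shafts is readily distinguished in single confocal planes, even if the bases are ambiguous. Sequential acquisition will keep bright tubulin from bleeding into the other channels.

With validated antibodies and blank controls, you could conclude that ACE2 and TMPRSS2 localise preferentially to motile cilia in differentiated human nasal epithelial cultures, and that the same very probably holds in healthy nasal epithelium. Describe the microvillar signal as low, since a small pool could go undetected. Staining a fresh brushing or biopsy would make the tissue claim direct, but the plan is sound as it stands.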